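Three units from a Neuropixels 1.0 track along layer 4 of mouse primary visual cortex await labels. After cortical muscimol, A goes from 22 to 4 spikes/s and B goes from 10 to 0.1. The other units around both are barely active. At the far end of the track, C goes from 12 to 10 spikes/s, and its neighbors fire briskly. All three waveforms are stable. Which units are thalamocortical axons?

1. What would a quick reading get wrong?

It would call C an axon for resisting the drug and A cortical for slowing sharply. Yet thalamic axons can themselves slow by about 80%. The informative sign is activity left over amid nearly silent cortex. Dividing the later rate by the earlier gives about 0.18 for A and 0.01 for B, making A a candidate and B probably local. C cannot be judged this way because its surroundings were never silenced.

2. What should A's waveform show?

Average up to 50,000 raw spikes on every channel, correct for sampling offsets, and clip the display near 5 µV. A short spike should precede a second peak lasting over 1 ms across more than 10 channels. If so, A is a putative axon. Otherwise leave it unclassified, since a partly inhibited local cell also keeps firing.

3. How is the label confirmed?

After muscimol, inject 100 nL of 100 µM tetrodotoxin into the dorsal lateral geniculate nucleus. A should essentially stop. Evidence from different labs is mixed, so use confirmed axons to check how much suppression occurs in your own setup.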